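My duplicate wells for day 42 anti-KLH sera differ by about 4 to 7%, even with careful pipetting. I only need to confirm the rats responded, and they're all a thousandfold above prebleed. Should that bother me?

No, 4 to 7% between duplicates is normal, good ELISA precision, comfortably inside the usual 10 to 15% limit. It has no bearing on a thousandfold rise over prebleed. Your rats clearly responded, so record the result and move on without repeating the plate.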